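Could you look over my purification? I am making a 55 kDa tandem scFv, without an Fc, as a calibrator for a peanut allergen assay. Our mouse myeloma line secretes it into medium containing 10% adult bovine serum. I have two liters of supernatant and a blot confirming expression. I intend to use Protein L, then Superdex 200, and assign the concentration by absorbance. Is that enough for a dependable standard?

Your serum could add protein that you would mistake for calibrator. Protein L capture can bring along bovine IgG, albumin complexed with product, and kappa chains, even though cattle immunoglobulins are usually listed as nonbinders. The evidence is limited and comes from plasma, which has roughly ten times your IgG level, so test your own material.

Load the clarified supernatant directly, wash, elute with acid, neutralize and transfer into PBS at pH 7.2. Run a bovine IgG ELISA. If the amount would matter to your calibration, add a Protein G column and retain what passes through, since IgG binds and your fragment should not. Reassay, calculate 1 − (remaining IgG mass / starting IgG mass) for removal, and verify fragment recovery.

Either way, screen your Superdex fractions, because kappa material near 50 kDa elutes alongside monomer. Use silver-stained nonreducing 8% gels with about 500 ng per lane. In reduced samples, disulfide-linked light chains should halve in size while your fragment holds its position. Confirm albumin and fragment by blot, then combine only the cleanest fractions beyond the dimer shoulder. Should kappa linger, check for interference in allergen-free wells and treat the absorbance concentration as an upper limit.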